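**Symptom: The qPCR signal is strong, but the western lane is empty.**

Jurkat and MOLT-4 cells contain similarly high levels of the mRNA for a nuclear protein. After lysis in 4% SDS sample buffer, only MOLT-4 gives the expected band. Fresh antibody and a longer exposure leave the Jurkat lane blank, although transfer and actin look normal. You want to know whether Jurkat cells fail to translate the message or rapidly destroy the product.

**Possible cause:** The protein may be present but poorly recovered. SDS does not guarantee full extraction, and normal actin establishes only comparable loading. Test added salt before pursuing either biological explanation.

**What to do:**

1. Mix 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. Make a second batch with **300 mM NaCl**, using 0.6 mL of 5 M stock in place of water per 10 mL. Potassium chloride is unsuitable because it precipitates SDS.
2. Rinse log-phase cells of both lines twice with cold PBS, and collect two equal pellets from each.
3. Give each line both buffers, one per pellet, at roughly 50 µL per million cells. Keep sonication and heating constant.
4. Blot equal cell equivalents of all four lysates together. Quantify the full area of each unsaturated band relative to actin, since salty lanes may spread.

**If the signal improves:** Repeat the result, verify the band by knockdown, and use salt for both lines from now on. Vary its concentration and re-extract any insoluble pellet to see whether protein is still being lost. A specific Jurkat band means that the message is translated to some extent.

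**If it does not:** Keep the original buffer and report that the protein was not detected under the conditions tried. Evidence for this remedy is qualitative and confined to RGC-32, so it may not suit your target.

**If the band is visible but still unexpectedly weak:** Use the improved buffer for proteasome inhibition and a cycloheximide chase. Include MYC as a short-lived control and finish before the cells start dying. A scarce, stable protein that fails to accumulate with the inhibitor points toward reduced translation, although neither test measures synthesis directly.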